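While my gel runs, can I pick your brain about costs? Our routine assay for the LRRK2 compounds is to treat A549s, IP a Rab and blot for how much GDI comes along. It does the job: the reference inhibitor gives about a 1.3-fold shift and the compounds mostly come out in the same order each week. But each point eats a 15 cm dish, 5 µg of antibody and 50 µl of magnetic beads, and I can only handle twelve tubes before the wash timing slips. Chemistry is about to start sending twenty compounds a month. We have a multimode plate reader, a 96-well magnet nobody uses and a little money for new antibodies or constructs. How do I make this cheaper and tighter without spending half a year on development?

I'd drop the IP and measure Rab10 phosphorylation at Thr73 directly in lysate. GDI binding is a downstream consequence of that phosphorylation, and only a small fraction of the Rab is phosphorylated, which explains your 1.3-fold window. A549s have a good endogenous phospho-Rab10 signal that largely disappears with inhibitor, so you need no beads or constructs.

Buy the rabbit monoclonal against pT73 Rab10 (clone MJF-R21) and a mouse total Rab10 antibody. Treat near-confluent cells in 24-well plates for 90 minutes, keeping DMSO at 0.1%, and lyse in 40 to 50 µl of cold 1% Triton buffer with protease and phosphatase inhibitors. Run 10 to 20 µg on a 12% gel and probe at about 1 µg/ml, ideally reading both antibodies by two-color fluorescence. Put DMSO and 200 nM MLi-2 on every gel to define full signal and background.

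Screen each month's compounds at two concentrations in duplicate, which takes about four 26-well gels, then run eight-point, threefold dilution curves on the best. To validate the switch, retest five or six old compounds spanning your potency range. Expect two or three weeks of work. A single large batch of control lysates, frozen in aliquots, will help you spot drift.

If chemistry wants full curves on everything, move to the plate reader. Check whether it supports TR-FRET or Alpha, then trial a commercial pS935 LRRK2 kit on your cells, aiming for a Z′ above 0.5. You may need LRRK2 overexpression for enough signal. That site is an indirect readout and can miss type II inhibitors, so confirm leads and surprising negatives with phospho-Rab10. A phospho-Rab10 sandwich ELISA avoids that blind spot but takes more development.

I'd leave the magnet in the drawer, since a faster IP would still have the same narrow window. Keep the GDI assay for the occasional lead where you want to show the downstream effect.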